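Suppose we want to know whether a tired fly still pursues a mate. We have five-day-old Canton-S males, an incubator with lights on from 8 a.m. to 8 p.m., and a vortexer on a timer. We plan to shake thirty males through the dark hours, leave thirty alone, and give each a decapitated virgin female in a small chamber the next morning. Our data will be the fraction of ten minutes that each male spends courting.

Each score comes from a male shaken over particular hours, and those hours decide whether his courtship falls. Shake him from lights-off to lights-on, ZT12-ZT0, and he courts about normally in the morning. Move those twelve hours to ZT16-ZT4 and he courts less. Keep going for sixteen hours and his courtship is severely impaired. Our plan would therefore tempt us to say, wrongly, that lost sleep makes no difference.

So start at 4 p.m. and stop at 8 a.m., which is ZT8-ZT0, shaking for about 15 seconds of every minute. You might object that we are simply rattling the flies more. To answer that, shake another group for 30 seconds per minute from midnight to 8 a.m. They get the same total and finish at the same moment, but they lose less sleep and court much more. Blaming sleep loss alone would also take a non-mechanical method, since a longer disturbance could add stress or fatigue.

At 8:30, film both groups beside the undisturbed males, and score walking too, because sixteen hours also slows them.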